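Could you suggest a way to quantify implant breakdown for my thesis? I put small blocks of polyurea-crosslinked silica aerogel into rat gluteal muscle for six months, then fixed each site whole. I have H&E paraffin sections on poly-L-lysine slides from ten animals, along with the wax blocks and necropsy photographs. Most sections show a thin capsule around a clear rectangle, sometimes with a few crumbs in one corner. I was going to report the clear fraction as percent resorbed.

Recut your blocks onto egg albumin-coated glass before calculating anything. Those rectangles probably held aerogel until staining began. The material withstands embedding and cutting but readily lifts from poly-L-lysine, as it does from silane and Superfrost, so your percentage could simply measure loss in the staining dishes.

First, check the photographs and block faces for the implant. Then cut fresh 5 µm sections onto albumin, taking extras because the hard material may slice unevenly. Include some unimplanted aerogel for comparison.

Albumin can retain the material through H&E and coverslipping, though the supporting evidence is slim. Try one tissue section and one control, viewing each before dewaxing and once coverslipped. Absence at the outset suggests a cutting or transfer loss, while later disappearance means adhesion failed. If both hold, stain the rest and tell your scorer which coating you used.

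Measure the implant and reassess inflammation on the new slides, since attached cells may also have been lost. For exhausted blocks, score the surrounding muscle and list the implant and damaged interface as not assessable.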